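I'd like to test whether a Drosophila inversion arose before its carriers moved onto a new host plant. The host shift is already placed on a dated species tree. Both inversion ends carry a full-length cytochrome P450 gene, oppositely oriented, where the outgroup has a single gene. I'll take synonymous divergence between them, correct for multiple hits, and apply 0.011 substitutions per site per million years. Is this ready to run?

**Reply:** Many would object that host adaptation speeds up P450 protein evolution, but using synonymous sites largely answers that.

Look instead at what sets your stopwatch running. You want the order of two events, yet you are timing a third. If that third event can precede the one it stands for, the error runs in one direction and can reverse the apparent order.

The P450 copies began diverging when they duplicated. If the duplication came before the host shift and the inversion after it, you would wrongly conclude that the flies arrived with the inversion in place.

So it isn't quite ready. A break between long-standing tandem copies moves and flips one, imitating the duplication left by staggered breaks. This happens too often to be argued away as the less simple history, and a single-gene outgroup doesn't exclude it.

Mark the carriers on your tree, and bound the inversion by their last common ancestor and their split from the closest noncarriers. Compare the host shift with that range. If it lies inside, call the order unresolved. Present the P450 date as an approximate upper limit, unless it agrees with the range and aligning the two ends reveals an arbitrary copied segment, with shared intergenic sequence or gene fragments.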